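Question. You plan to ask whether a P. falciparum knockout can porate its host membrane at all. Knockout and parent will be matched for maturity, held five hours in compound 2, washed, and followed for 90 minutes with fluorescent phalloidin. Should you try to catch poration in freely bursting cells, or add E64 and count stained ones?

Model answer. Immature parasites could mimic a defect, but the lines are matched for maturity.

The second option exposes every group to a reagent acting on the process studied. Such aids can shift the baseline, as the actin reporter Lifeact does when it partly corrects a yeast mutant's shape. E64 can roughly double the time to vacuole rupture and poration and obscure timing differences. The cause is unknown and labs' results are mixed, so anyone measuring kinetics should omit it and check its effect separately.

That error, however, needs a question about timing. This one asks whether poration happens, and E64 permits poration while preserving the evidence. Wash both lines into E64 and phalloidin at 37°C, and report the stained fraction of each at 90 minutes.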